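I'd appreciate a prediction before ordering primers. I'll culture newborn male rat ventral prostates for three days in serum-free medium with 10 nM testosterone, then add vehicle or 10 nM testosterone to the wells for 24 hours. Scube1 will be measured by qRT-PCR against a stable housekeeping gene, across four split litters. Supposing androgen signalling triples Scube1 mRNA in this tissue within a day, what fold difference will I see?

I first need to work out what the control tissue sees. The medium already contains 10 nM testosterone, and the additions go into the wells without a washout, so I am comparing roughly 10 with 20 nM. The prostate converts testosterone to dihydrotestosterone, and both bind the androgen receptor at around nanomolar concentrations or below. I therefore expect Scube1 to be almost fully induced in both arms.

Could the original hormone have disappeared? Plastic and any support filter adsorb some steroid, and the tissue metabolises it. However, losses would have to exceed roughly 90% to open much of a response window, which seems unlikely with such tiny explants, especially if the medium is refreshed. I also wonder about hormone carried over from the male pups, but after three days that is negligible beside the amount supplied.

I predict about 1-fold, perhaps up to 1.2-fold as a rough estimate, even if androgen really triples Scube1. To see that induction, I would wash the explants and culture them without testosterone for about 48 to 72 hours, with medium changes, before adding 10 nM testosterone or matched vehicle. I would also order primers for a known androgen target, such as Fkbp5, to confirm that withdrawal worked.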